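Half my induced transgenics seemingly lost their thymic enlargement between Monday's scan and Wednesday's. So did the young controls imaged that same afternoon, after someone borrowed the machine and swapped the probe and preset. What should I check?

Check the probe and preset first. Young controls would not lose thymus in two days without a major insult, so the swap is almost certainly responsible.

Compare the settings stored with Monday's and Wednesday's images, especially probe, frequency, depth, focus, gain and dynamic range. Mouse thymus is usually imaged at around 30 to 50 MHz, and a lower frequency or different contrast can hide its borders. Also check the scale calibration if you measure exported images, and the motor step size for 3D volumes. If the aortic diameter shrank too, suspect scaling, which you may be able to correct in the saved files.

The quickest test is to restore Monday's setup and rescan two or three affected transgenics and young controls, with the same operator and positioning. If the sizes return, exclude Wednesday's affected scans and repeat them. If they still look small, scan a phantom to check for probe damage. Only if that passes would I look for a shared stress, such as a flooded cage or failed water supply, and weigh a thymus.

Save your own named preset and tape its settings to the machine before it gets borrowed again.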